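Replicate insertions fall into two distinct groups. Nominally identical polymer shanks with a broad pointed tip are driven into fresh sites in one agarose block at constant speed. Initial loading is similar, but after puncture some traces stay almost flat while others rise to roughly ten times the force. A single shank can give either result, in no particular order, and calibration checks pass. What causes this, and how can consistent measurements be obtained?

Most likely the gel is cracking in two different ways at the tip. Sometimes a straight crack opens and the shank follows it at nearly constant force. Other times branched, cone-shaped cracks form and the tip compresses the gel ahead, so force builds with depth. With a borderline tip, tiny differences at puncture can decide which happens, explaining why the initial loading matches and one shank can do both. Results vary between labs and friction can also make force climb, so confirm the cause.

To check, film from the side with DiI (2 mg/mL in ethanol) on the surface to stain the cracks, and look for cones in the high runs. A high insertion force with easy withdrawal also supports this. If the shank bows or veers instead, shorten its free length and align it with the travel axis. If withdrawal force is high too, suspect friction, adhesion or dried residue.

The best fix is a narrower tip, thin or beveled through its thickness, to favor a straight crack. Aim for 45 degrees or less at 25 µm thick, or about 20 degrees at 50 µm. If the geometry must stay, try starting each insertion in a shallow, standardized blade cut aligned with the shank, accepting that you lose the puncture measurement. Either way, rinse and inspect the tip between runs, keep the gel under a thin layer of saline, and space sites about 5 mm apart.

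Should both groups persist, run at least twenty insertions per design and sort them by post-puncture slope, watching for switches partway down. Report each group's frequency and force separately, because the overall mean describes neither.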